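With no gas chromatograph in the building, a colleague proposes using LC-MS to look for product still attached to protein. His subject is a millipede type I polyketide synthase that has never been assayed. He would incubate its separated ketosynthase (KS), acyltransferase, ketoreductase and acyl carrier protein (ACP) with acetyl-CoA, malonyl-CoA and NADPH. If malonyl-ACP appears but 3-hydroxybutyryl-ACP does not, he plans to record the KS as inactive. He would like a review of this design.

Most people would answer a blank with longer incubations or a recut ACP. Neither helps with separated domains of the duck synthase ApPKS, whose own ACP is loaded but gives no detectable product, while *Escherichia coli* ACP gives product. Should the millipede enzyme behave likewise, he would discard a working KS.

He should run both carriers side by side, matching their concentrations of holo-ACP, the form with the phosphopantetheine arm. Each needs controls without KS and with the inhibitor cerulenin. The spectrometer can verify both carrier loading and KS priming, meaning attachment of the starter group. If either fails, he should first try adding active acyltransferase, or preloading armless ACP using acyl-CoA and the transferase Sfp.

If only the bacterial carrier works, he should confirm that changing the KS catalytic cysteine to alanine abolishes product, which excludes contaminating host enzymes. If the millipede carrier works, he should keep it.

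*"Can I count on the bacterial protein, and what if both are blank?" he might ask.*

It works for ApPKS, but its reach beyond that enzyme is unsettled. With two blanks, check that the ketoreductase reduces acetoacetyl-ACP made from each carrier. If it does, suspect the KS fragment and assay the full-length synthase.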